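Overnight culture of mouse intestine is meant to reveal which genes a stimulus switches on. During the night, however, the tissue sheds its villi, the tiny projections of its lining, and these can carry the whole detectable response. Harvesting only the remaining piece makes the gut seem unresponsive.

A filter used in genetics does similar damage. To compare genomes, analysts may keep only positions successfully read in nearly all of them. Variable positions fail most often, so the population comes out less diverse than it is. Both procedures preferentially discard the very thing being measured.

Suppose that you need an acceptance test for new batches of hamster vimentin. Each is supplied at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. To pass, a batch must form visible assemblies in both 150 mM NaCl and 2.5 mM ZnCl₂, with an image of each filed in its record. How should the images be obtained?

The customary choice, negative-stain electron microscopy, involves transfer, blotting and washing. Such handling under-reports any form of the product that is poorly retained. Zinc produces thick vimentin bundles, which probably end up in the waste like the villi and the variable positions. Even fixed samples give nearly bare grids, so good batches would be rejected. Unlike villi, the bundles need no retrieval, because they can be seen by light microscopy where they form.

1. Mix 5 µL of protein with 5 µL of 5 mM ZnCl₂ on a glass slide. Prepare no-salt and no-protein controls.
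2. Cover and leave for 15 minutes at room temperature. Do not wash or allow to dry.
3. Survey wide fields by differential interference contrast.
4. Confirm that fibres contain protein by confocal fluorescence, using one part FITC-labelled vimentin to four parts unlabelled.
5. Score the NaCl reaction by negative staining, since single filaments are below optical resolution.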